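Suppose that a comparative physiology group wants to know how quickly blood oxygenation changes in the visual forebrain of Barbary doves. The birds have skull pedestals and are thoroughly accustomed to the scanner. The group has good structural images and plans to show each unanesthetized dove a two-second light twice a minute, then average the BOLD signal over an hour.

A straightforward average could make the dove's visual system look feeble when the bird was merely asleep. Habituated pigeons drift off during long dark waits, and their relatives may too. Deleting those trials afterward could leave you very little.

So make each light worth staying up for. For pigeons, you withhold water overnight under an approved protocol, offer about 0.2 ml for one second of every light, and restore free access afterward. No task is needed. This advice rests on practical experience, and doves are smaller, so set the restriction and sip size with your veterinarian, and use an eye camera to see whether it works.

Won't swallowing ruin the pictures? With the skull rigidly held and the lower jaw free, it should hardly matter, which your motion estimates can confirm. Won't reward activate the brain? Yes, widely. Therefore, record the jaw with a piezoelectric sensor and confine your measurement to the entopallium, located in a separate run. Remember that regression cannot pull apart events that always coincide. For a purely visual curve, include some trials of light alone and water alone.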